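Bafilomycin is meant to show where vanishing proteins go. It halts digestion in lysosomes, the cell's recycling compartments, so their cargo should pile up there. But prolonged treatment can strand a protein upstream in the Golgi, probably because that compartment depends on the same acid pump. Delivery to lysosomes is then underestimated. A drug aimed at a late event can thus disrupt an earlier one.

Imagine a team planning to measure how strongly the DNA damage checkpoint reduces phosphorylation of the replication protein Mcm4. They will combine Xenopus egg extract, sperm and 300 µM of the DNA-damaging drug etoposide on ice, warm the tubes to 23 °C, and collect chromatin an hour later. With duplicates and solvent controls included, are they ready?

Their drug also arrives ahead of a preparatory step, so trouble there could pass for the later response. Sperm must become nuclei, much as cargo must leave the Golgi, although this time the error would inflate the effect.

Etoposide can trap the untangling enzyme topoisomerase II on unpacking sperm chromatin. Quite apart from the checkpoint, nuclei stay small and bind less Cdc7, the enzyme that phosphorylates Mcm4. Probably only then can the checkpoint's phosphate removal get ahead.

The team should add etoposide about 30 minutes after starting the incubation, once nuclei are visible. Since laboratories report differing outcomes, they should also compare additions at 0 and 15 minutes, testing each time with and without 5 mM caffeine, which blocks the checkpoint. Small nuclei and low Cdc7 despite caffeine would mark an addition as too early.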